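Few neutrophils in the tube might suggest few neutrophils in the mouse. That can be wrong, because these blood cells are recovered poorly when platelets cling to them, probably being discarded with the unwanted cell types. A small harvest may reflect the state a target was in as much as its abundance.

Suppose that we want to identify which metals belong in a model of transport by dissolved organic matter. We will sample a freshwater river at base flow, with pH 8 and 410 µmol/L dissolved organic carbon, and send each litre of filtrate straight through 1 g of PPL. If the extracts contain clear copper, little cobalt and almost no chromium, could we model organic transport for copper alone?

This inference treats the product of a separation as an inventory of its input. Forms that the separation rejects will always look rarer than they are.

- The metals match the neutrophils, as the things being counted.
- Charged ligands match the platelets, as companions that hinder recovery.
- The cartridge effluent matches the discarded cells.

At pH 8 most ligands run through PPL, and cobalt and chromium are especially under-recovered compared with what the cartridge can collect. We could thus omit two metals that organic matter really carries.

The remedies differ: immunologists deplete the platelets, whereas we need to retain the ligands by protonating them. At pH 2, about four times as much freshwater organic matter stays on PPL. Despite some dissociation, copper yield rises about twofold, cobalt fourfold and chromium by tens of times. Before dropping any metal, acidify filtrate to pH 2 with trace-metal-grade HCl and extract it in replicate beside untreated water, subtracting blanks. Because the model concerns natural associations, also run inorganic spikes to test whether the acid creates new ones.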